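Calcium imaging is meant to report neuronal activity as flashes of fluorescence. A newer, faster indicator can give much smaller peaks during visual stimulation than its predecessor, partly because brief peaks slip between frames and probably also because signals accumulate less. Judged against the older indicator's norms, healthy animals look impaired.

In general, a benchmark contains the properties of the tool that produced it, and pulls expectations for any successor toward that tool.

**Exercise**

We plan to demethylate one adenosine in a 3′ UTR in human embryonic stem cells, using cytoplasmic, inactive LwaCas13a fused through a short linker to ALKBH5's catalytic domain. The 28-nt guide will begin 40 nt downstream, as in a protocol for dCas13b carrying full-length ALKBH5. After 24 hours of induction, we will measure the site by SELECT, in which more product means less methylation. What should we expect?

**Solution**

The spacing, like the amplitude norm, belongs to an earlier tool. The dCas13b editor corresponds to the old indicator, and its long reach to the large peaks. Our prediction will therefore be too generous. Expect little or no extra product, which could be misread as a site that resists editing. Weaker RNA binding by the isolated domain may be responsible.

Unlike the imaging problem, this cannot be fixed by resetting expectations. The guide must move. Although ALKBH5 prefers single-stranded RNA, this fusion works when the spacer covers the adenosine, and can fail just 3 nt away. That boundary rests on limited evidence. Call the adenosine 0, choose a unique window such as −14 to +13, and use its reverse complement. Compare two or three overlapping windows, and keep whichever gives the largest partial loss of methylation.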